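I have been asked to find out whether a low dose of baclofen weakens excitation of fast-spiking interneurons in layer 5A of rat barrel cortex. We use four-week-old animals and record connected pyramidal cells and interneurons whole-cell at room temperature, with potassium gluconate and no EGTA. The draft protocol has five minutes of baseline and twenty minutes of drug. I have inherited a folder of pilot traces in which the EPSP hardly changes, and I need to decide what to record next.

Before raising the dose, I need to know what this synapse does untreated. Dialysing the pyramidal cell appears to raise release probability here, even without chelator, and the EPSP can nearly double over 20–30 minutes. That overlaps our drug application and could hide substantial inhibition. Stable layer 2/3 recordings would be no reassurance, because that connection does not share the drift.

First, I will log each cell's break-in separately. Any time spent holding a pyramidal cell while hunting for partners counts as dialysis.

Next, I will record untreated pairs for 50 minutes, evoking two spikes at 10 Hz every 10 seconds. Five-sweep averages, normalised to the final ten minutes, will show the plateau. Within each pair, I will compare early and late failures and paired-pulse ratio, taken as mean EPSP2 divided by mean EPSP1. If both fall as the EPSP grows, increased release is likely. Initially unreliable pairs will show the change in failures best.

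I could blame polyamine washout from the interneuron, and those measures cannot exclude a postsynaptic change. So my key test is to replace one partner at a time. I will hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the reverse in separate recordings. If only a fresh pyramidal cell restarts the growth, the source is probably presynaptic and postsynaptic spermine is unlikely to help. I expect that outcome, but the evidence is thin and the responsible factor is unknown.

For baclofen, I will then wait 30 minutes from pyramidal break-in, collect 50–100 baseline sweeps and confirm that they are flat. I will reject recordings whose access resistance changes by more than 15%.

Finally, I will compare drug and control at matched dialysis times and report early and plateau values separately, since the early ones probably better represent the intact synapse.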